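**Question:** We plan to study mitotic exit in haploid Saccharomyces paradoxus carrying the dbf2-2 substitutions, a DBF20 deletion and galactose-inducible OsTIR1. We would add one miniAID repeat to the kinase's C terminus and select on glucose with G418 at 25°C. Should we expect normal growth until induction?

**Best answer:** You are adding to a damaged protein that nothing else can replace. Even modest attachments can change molecular contacts. Sparse dyes alter the apparent mixing of fiber-forming peptides, probably in that way.

Your degron could similarly cost the kinase its remaining margin, so I suspect you will get no correct clones. In S. cerevisiae dbf2-2 dbf20Δ, both one and three repeats are lethal without galactose or auxin. Introducing the dominant downstream bypass CDC14-TAB6-1 first keeps the three-repeat strain viable, and induction still halts it.

Your species needs its own test. Make the equivalent bypass, add three repeats in a diploid heterozygous for it, and dissect tetrads. If the result carries over, tagged dbf2-2 dbf20Δ spores should survive only with the bypass, and should stop growing on galactose plus auxin.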